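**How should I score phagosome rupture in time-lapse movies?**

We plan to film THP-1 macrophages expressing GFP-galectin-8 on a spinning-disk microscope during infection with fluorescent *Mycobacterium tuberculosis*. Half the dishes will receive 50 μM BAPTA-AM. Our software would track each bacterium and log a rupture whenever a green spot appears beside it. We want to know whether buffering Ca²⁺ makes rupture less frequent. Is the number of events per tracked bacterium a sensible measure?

**Best answer**

Logging galectin-8 spots is the standard way to count ruptures, but it assumes that your treatment leaves recruitment working. In immunostained, Mtb-infected THP-1 and iPSC-derived macrophages, 50 μM BAPTA-AM eliminates galectin-8 recruitment even though the phagosomes stay damaged and attract galectin-3. The same loss is unproven for a GFP fusion, but you can't assume that an empty movie means intact membranes.

Start with parallel dishes, with and without chelator:

1. Fix them and immunostain both galectins in the same cells.
2. Count damage from galectin-3 in both conditions, regardless of galectin-8. It misses some damaged compartments, and more labelling needn't mean more leakage.
3. Calculate the share of galectin-3-positive compartments that carry galectin-8, and do the same for GFP. If the GFP share collapses with BAPTA-AM, your movies are undercounting ruptures.

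Should both galectins fall, or galectin-3 be too scarce to score, measure leakage directly before claiming protection. Release of preloaded dextran is the first assay to try.

Base your damage comparison on galectin-3, and describe the movie events as galectin-8 recruitment.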